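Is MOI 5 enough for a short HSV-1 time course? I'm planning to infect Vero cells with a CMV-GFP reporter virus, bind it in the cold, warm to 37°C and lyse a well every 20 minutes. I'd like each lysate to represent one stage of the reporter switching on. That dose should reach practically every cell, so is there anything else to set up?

Cold binding followed by 37°C is standard, but it only lines up entry. GFP still appears over more than three hours, so your lysates would mix glowing and dark cells.

Temperature matters most. Bind for an hour at 4°C, then warm quickly to 39°C and stay there, with time-matched mocks. Also raise the MOI to 20, which brings the first and median onsets closer. The gain holds for CMV reporters in Vero cells, while native genes would need their own confirmation. For your GFP series, go with 39°C and MOI 20.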